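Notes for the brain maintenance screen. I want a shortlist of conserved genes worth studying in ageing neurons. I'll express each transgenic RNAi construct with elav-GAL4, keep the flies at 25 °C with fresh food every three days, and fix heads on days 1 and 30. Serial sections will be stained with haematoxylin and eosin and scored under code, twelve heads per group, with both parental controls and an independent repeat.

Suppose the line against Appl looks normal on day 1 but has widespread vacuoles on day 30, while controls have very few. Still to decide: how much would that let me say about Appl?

Let's start with what separates our experimental flies from their controls. Age, food and processing are shared, so ordinary ageing and sectioning tears should cancel. The parents cover the driver alone and the insertion alone. But only the experimental flies actively make the hairpin, so anything else that follows from expressing it will not cancel.

The obvious possibility is that it silences another gene, and repeating the cross would faithfully repeat that error. To mislead us, it would have to suppress that gene strongly, and the gene would have to matter for keeping an ageing brain intact. That happens, particularly with long hairpins containing repeats or shared sequence, but it is the less likely explanation for a well-designed construct. Appl is also a neuronal gene of the amyloid precursor family, with established neuroprotective roles, so the direct explanation is plausible. General hairpin toxicity or GAL4-driven expression of a gene beside the insertion can be judged from the screen itself: if most lines at the same landing site look healthy, those become unlikely.

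Next, we look at timing. Since elav-GAL4 is active during development, a normal day 1 brain excludes gross malformation but leaves room for a subtle early defect that shows up later. That limits what we can say about when Appl is needed, although the degeneration is still age-dependent.

So we can put Appl on the shortlist, which is all the screen has to decide. We can say that neuronal expression of this Appl-targeting construct causes age-dependent vacuolation, most likely because Appl helps maintain the brain. Before stating that as an established gene function, we would confirm knockdown and reproduce the phenotype with a non-overlapping hairpin or an Appl null, or rescue it with an RNAi-resistant transgene. Claiming a specifically adult requirement would take adult-onset knockdown.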